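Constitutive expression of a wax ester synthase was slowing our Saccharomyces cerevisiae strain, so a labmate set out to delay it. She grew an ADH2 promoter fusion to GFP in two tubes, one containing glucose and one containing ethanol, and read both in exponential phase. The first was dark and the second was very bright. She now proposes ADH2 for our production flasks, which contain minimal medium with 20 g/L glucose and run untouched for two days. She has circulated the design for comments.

Her tubes show that the construct works, but neither represents the second day of a production flask. By then the cells have passed through the diauxic shift and are consuming ethanol they made themselves. Under those conditions in minimal medium, she should be prepared for about thirty-fold less ADH2 expression than in her bright tube. One possible reason is that the promoter starts when the cells have little capacity left for making protein.

SSA1 is the better first choice for this harvest. Both SSA1 and HXT7 rise across the shift, with HXT7 peaking at around one day and SSA1 at around two. The case for SSA1 rests on sparse fluorescence data, so she should confirm it as follows.

First, build SSA1, HXT7, ADH2 and TEF1 reporters that share a terminator and an integration site. Grow them, together with the parent lacking GFP, in the production medium with 100 mM MES to limit acidification.

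Next, follow the whole batch. Take an early sample, sample about every four hours around the shift, and continue to 48 hours. Assay glucose and ethanol, because the timing moves with strain and inoculum.

Read 5,000 to 10,000 cells by flow cytometry as soon as each sample is drawn. Correct mean fluorescence for mean forward and side scatter using N = FL / sqrt(FSC × SSC), then report 100 × (N / Nref − 1), where Nref is the parent's value.

Favour promoters that are low early and high in absolute terms during production, remembering that GFP records accumulated protein and can stay bright after transcription stops.

Finally, put the synthase behind the best two and compare growth and wax ester titre. Check that product stress does not turn SSA1 on early. Recovered growth is insufficient evidence of success, since a strain making almost no wax will also grow well.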